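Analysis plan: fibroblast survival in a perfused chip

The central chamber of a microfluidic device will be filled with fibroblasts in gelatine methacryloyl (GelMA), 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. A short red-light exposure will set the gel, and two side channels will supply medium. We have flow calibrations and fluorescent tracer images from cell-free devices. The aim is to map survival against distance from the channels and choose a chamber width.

Chips will be cured and flushed at about 4 °C before warm perfusion begins. A short exposure can leave most DMA free, and it clears last from the chamber centre. Because warmth greatly increases its toxicity, immediate perfusion at 37 °C could cause central death that resembles poor nutrient supply.

We will load freshly harvested cells in cool, still-fluid ink and illuminate inside a refrigerated enclosure. Flushing with chilled medium will start at twenty minutes and be extended for wider chambers, with tracer clearance at 4 °C as a rough guide. Reservoirs will then be refilled with fresh medium and the chips warmed.

The cold hold before illumination will be standardised, and stiffness measured on companion gels, since prechilling can stiffen GelMA. Cell-free chambers must remain gelled after an hour at 37 °C.

Live fractions will be plotted by distance on days 0, 1 and 7. Evidence for cold protection is sparse and these flushing times are provisional, so room-temperature chips and longer-flushed chips will serve as checks.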